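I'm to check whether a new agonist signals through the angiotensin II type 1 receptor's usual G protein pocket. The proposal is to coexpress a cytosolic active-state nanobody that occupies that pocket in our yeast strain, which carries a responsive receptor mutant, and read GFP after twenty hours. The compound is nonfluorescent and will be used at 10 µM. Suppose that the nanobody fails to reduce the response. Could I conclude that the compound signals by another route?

Optical interference from the compound would be most people's first doubt, but it doesn't fluoresce.

The weak point is treating a continuously expressed binder as a pure blocker. A molecule that grips a protein throughout its production may also help it through folding and transport. The cell can end up with so many more copies that total activity holds steady or climbs, even though every copy is hampered.

My supposed blocker could thus be supplying the yeast surface with receptor that would otherwise never get there. A perfectly conventional agonist would then look resistant to blockade, and I'd be announcing a new signaling route that doesn't exist.

In fact, active-state nanobodies can make this receptor's agonist-driven output two to more than ten times larger in yeast, with no change at rest. Added surface receptor probably outweighs G protein competition, though the support is correlative. Other receptor and nanobody pairs do show inhibition, so I have to measure what my construct does.

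I'll titrate angiotensin II beside the new compound, each with the pocket binder and an irrelevant nanobody, and compare background-subtracted ratios at zero and maximal dose. I'll measure surface receptor too. If the binder fails to suppress angiotensin II itself, it's no blocking control here, and I'll address the question by competition with purified receptor and G protein.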